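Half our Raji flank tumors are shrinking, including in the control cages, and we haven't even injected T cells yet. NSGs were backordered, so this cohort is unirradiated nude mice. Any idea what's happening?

The mice are most likely rejecting the tumors. Nudes lack mature T cells but retain B cells and strong NK activity, so Raji often takes poorly or regresses without conditioning. If you used Matrigel and are within two weeks of implantation, some shrinkage could also be the plug resorbing. Poor viability or mycoplasma in the inoculum is less likely, especially if this stock grows well in NSGs.

Measure three times over the next week. Tumors that dip and then grow suggest plug resorption, while those that grew and now keep shrinking suggest rejection. Meanwhile, test the culture for mycoplasma and thaw a clean vial if needed.

I wouldn't use this cohort for efficacy, because spontaneous regression will look like a response and the mice may clear your T cells too. Any steady growers could serve for injection practice or a pilot, if your protocol allows.

For the repeat, ask other vendors about NCG, NOG or NRG mice, and implant 2 to 5 million log phase cells in 100 microliters of 50% Matrigel. If nudes are your only option, pilot about 4 Gy a day or so before implantation, or NK depletion with anti-asialo GM1 every five to seven days, with the necessary amendment. Either way, randomize only tumors that have grown on two consecutive measurements.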